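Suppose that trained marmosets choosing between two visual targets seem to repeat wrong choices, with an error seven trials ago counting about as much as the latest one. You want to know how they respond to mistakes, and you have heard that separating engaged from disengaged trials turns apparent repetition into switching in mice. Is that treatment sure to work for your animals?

It is not guaranteed. The reversal is known in head-fixed male C57BL/6J mice turning a wheel, with random stimuli and no session intercepts. Its likely explanation is that disengaged animals keep picking one side. Your flat weights are a good reason to check for this before concluding that errors encourage persistence.

Fit a GLM-HMM, a hidden Markov model with logistic choices in each state, using stimulus and bias inputs. It is workable, although not shown to be more accurate than simpler corrections. Compare one to four states on held-out sessions, and identify engagement from psychometric steepness alone. Assign trials at a posterior of 0.8, checking neighbouring cutoffs. Refit the history regression with current and past trials sorted by state and their original lags intact.

Removing repetitive runs can potentially make the remainder look like switching. Measure this by passing simulated animals, with state changes but no history effects, through every step. Report pooled and state-specific weights side by side, and credit the marmosets with switching only when it surpasses the simulated effect.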